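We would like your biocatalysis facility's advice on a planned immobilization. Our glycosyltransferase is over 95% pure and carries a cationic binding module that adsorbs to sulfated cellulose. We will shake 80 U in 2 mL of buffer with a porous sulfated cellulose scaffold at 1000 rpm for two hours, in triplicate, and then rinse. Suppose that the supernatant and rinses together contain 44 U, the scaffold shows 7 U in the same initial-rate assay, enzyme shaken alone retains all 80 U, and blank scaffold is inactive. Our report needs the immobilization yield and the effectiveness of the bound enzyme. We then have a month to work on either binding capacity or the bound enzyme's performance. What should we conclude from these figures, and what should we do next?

The usual arithmetic says that 36 of 80 U left solution, giving a yield of 45%, and that 7 of those 36 U are expressed, giving an effectiveness of 19%. That would send the month toward performance, and slow pore diffusion or poor orientation would explain it comfortably. But both numbers assume that the missing activity is bound enzyme, and nobody has measured what is on the scaffold.

What else could remove 36 U? Simple instability is out, since enzyme shaken alone keeps everything. Background cannot supply the 7 U, since the blank is inactive. Rinsing losses are already counted.

However, the shaking control has no scaffold in it. A porous solid thrown around in 2 mL at 1000 rpm could rub against the tube and churn in air, damaging enzyme that survives shaking alone. The scaffold might also shed sulfated material that inhibits the dissolved enzyme. Either would leave inactive protein in the liquid, which I would be counting as bound. At the extreme, only 7 U worth binds and works perfectly, while 29 U is lost in solution. That means 9% bound and 100% effectiveness, with identical measurements and the opposite priority. The binding module makes adsorption plausible, but does not tell me its extent.

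Can I separate these cheaply? At over 95% purity, protein is a fair measure of enzyme, active or dead. True binding predicts about 55% of the input protein in the supernatant and rinses, at unchanged specific activity. The other extreme predicts about 91%. I would sample without spinning out aggregates, which would otherwise look bound, and use liquid from scaffold shaken alone as the blank.

I cannot confidently choose between these readings yet, so I would label 45% and 19% as apparent values and spend the first day on that protein balance. If about 45% of the protein is retained, the figures stand and the month goes to performance. If little is retained, effectiveness gets recalculated from that amount, and the month goes to binding, starting with gentler mixing.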